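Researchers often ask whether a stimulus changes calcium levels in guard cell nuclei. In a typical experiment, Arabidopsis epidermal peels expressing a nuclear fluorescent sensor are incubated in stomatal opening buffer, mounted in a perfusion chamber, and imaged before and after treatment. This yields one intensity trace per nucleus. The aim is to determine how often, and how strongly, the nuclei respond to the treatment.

Leave added calcium out of the buffer used to record the baseline, while keeping it in the buffer used to open the stomata.

**1. Why not use opening buffer for both?**

Its 20 µM CaCl₂ can trigger repeated nuclear fluctuations, and its 50 mM KCl does not prevent them. They can be scored as responses, reduce normalized amplitudes by lifting the baseline, and conceal differences between genotypes. Real responses may be just as irregular, which makes later correction difficult.

**2. What is the complete procedure?**

First, illuminate peels for three hours in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Next, mount them and perfuse with an otherwise identical solution lacking CaCl₂, with no chelator. Image every ten seconds for five minutes. Introduce the stimulus in this second solution and continue for 45 minutes. Finally, apply 100 mM CaCl₂ for five minutes to distinguish unresponsive nuclei from failed sensors.

Average the 30 baseline frames to get F₀, and compute y = (F − F₀)/F₀. Score a peak when y rises and falls by at least 0.5, after checking that cutoff against your noise. Also report area, the sum of (y₁ + y₂)(t₂ − t₁)/2 for all neighboring frames.

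**3. Which controls and limits apply?**

Before the main experiment, record for the full duration in each buffer, including a switch to vehicle alone. If traces without calcium are not flat, investigate carryover and focus drift. Establish that wild type still responds, and keep withdrawal brief because long deprivation could weaken signaling. A stimulus that needs external calcium must be compared with restoring calcium alone.

The evidence is limited to a single laboratory and nuclear sensor, and the mechanism and lowest triggering concentration are unknown. Cytoplasmic YC3.6 baselines can be taken in full buffer, so retest whenever the sensor, compartment or species changes.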